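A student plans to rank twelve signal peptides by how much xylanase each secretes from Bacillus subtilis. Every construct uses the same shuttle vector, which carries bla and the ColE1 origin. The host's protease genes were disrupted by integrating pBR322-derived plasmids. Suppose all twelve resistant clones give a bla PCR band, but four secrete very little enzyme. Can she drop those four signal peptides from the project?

Run the primers on untransformed cells before ranking anything.

**What would a band there mean?** The screen cannot prove transformation. Hosts built this way can retain E. coli vector DNA, including bla, so she needs different primers.

**Would a xylanase band suffice?** No, because it does not locate the gene. Shared sequence may let the vector recombine into the chromosome, leaving resistant clones without free plasmid.

**Should she drop the four?** Not yet, although integration is only one possible cause of low yield. She should compare uncut and digested minipreps with the original plasmids, then rank only clones with confirmed free plasmid.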